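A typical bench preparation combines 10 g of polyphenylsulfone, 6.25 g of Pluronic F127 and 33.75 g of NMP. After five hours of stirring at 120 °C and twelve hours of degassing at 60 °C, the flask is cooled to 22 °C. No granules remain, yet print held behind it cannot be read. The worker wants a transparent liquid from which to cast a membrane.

This mixture, at 20 wt.% polymer and 12.5 wt.% additive, lies in a two-phase region extending from 20 °C to the boiling point of NMP. No warm treatment will clarify it. Instead, store the stoppered flask at approximately −16 °C, then allow it to regain room temperature without heating. The required duration is unsettled; try overnight, and repeat for longer if print is still obscured. The resulting clear solution is metastable but separates slowly enough to be cast. Use it promptly, keeping both plate and blade at 20–25 °C.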